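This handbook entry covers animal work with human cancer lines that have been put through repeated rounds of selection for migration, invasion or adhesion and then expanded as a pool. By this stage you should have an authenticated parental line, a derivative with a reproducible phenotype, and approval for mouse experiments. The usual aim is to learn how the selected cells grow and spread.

1. Identify a heritable marker first, because even a phenotypically stable pool can hold enough parental-like cells to produce almost all its tumors. Compare DNA content, then profile copy number in sorted peaks, since bulk profiles blur mixtures.

2. Measure each population in the batch you inject, because proportions drift in culture. Exclude doublets and check that any near-tetraploid population has its own G2/M peak, as its G1 can overlap parental G2/M.

3. Save every accessible lesion unfixed, since each may differ, and freeze a portion for DNA. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh and stain with DAPI.

4. Compare each population's fraction of human tumor nuclei with its injected fraction. This is the decisive step, because tumor size cannot reveal which cells grew. Omit the mouse peak, found below that of human lymphocytes.

5. Check a second marker, because chromosome loss can mimic parental outgrowth.

6. Credit only recovered populations. Before calling a depleted one nontumorigenic, purify it, retest its trait and inject it alone, since it may simply have been outcompeted.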